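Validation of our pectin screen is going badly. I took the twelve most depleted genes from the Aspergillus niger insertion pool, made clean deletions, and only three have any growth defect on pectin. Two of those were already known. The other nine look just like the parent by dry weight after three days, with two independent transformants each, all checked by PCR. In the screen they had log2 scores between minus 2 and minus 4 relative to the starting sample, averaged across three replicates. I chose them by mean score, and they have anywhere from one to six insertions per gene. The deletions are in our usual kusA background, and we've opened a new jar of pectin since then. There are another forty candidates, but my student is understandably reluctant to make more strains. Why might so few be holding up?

Most likely your ranking favored noisy genes. An extreme mean is easiest to get from one or two insertions, especially with low starting counts. Replicates won't expose a secondary mutation or misassigned barcode, because it follows the same strain into every flask.

Before making anything else, plot each insertion separately for all 52 candidates. Rerank with a moderated statistic, favoring genes with at least three concordant insertions within the coding region and roughly 30 or more starting reads each. If your three successes rise and the nine fall, you have your explanation.

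Check replicate fitness correlations too, since mycelium from liquid culture can give mostly noise even when known genes drop, possibly because lucky germlings dominate. If that describes your screen, pilot pectin and glucose plates, harvesting the new conidia, to see whether agreement improves in A. niger.

For well-supported genes that still fail, consider these:

- Comparison with the starting sample also captures general germination and growth defects. Score pectin against a matched glucose culture.
- Dry weight at three days lets slow strains catch up. A score of minus 2 over six doublings could just reflect a long lag. Compete your existing deletions 1:1 against the parent under screen conditions, measuring ratios by qPCR, or take early growth measurements.
- The pectin or background may matter. Lots differ in esterification and free sugars, so compare jars if any old material remains, and test the original insertion strains if recoverable.

I'd do the reanalysis, then the competitions with one confirmed mutant as a positive control. Only then would I ask your student for another five or so deletions.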